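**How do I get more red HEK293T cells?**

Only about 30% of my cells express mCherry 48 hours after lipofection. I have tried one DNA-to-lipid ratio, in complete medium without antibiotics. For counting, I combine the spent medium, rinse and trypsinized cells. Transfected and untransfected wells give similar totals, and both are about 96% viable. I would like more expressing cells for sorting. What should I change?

**Best answer:** Optimize delivery in the ordinary way. When lipofection leaves wells depleted and full of dead cells, apoptosis may be limiting the yield, and a caspase inhibitor such as Q-VD-OPh can help. Your counts include the floating cells, however, and match the untransfected wells in both number and viability. There is essentially nothing for an inhibitor to rescue.

First check that the plasmid is intact, accurately quantified and low in endotoxin. Seed actively growing cells so that they are about 70 to 90% confluent at transfection. Hold the DNA constant and try 1, 2 and 3 µL of lipid per µg, or the range your supplier recommends, in triplicate. Form the complexes in serum-free medium for the specified time. Include a reporter plasmid you trust, which will help separate a construct problem from a delivery problem.

At 48 hours, harvest exactly as before and choose the condition with the most live red cells per well. Keep recording viability, because larger lipid doses can become toxic.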